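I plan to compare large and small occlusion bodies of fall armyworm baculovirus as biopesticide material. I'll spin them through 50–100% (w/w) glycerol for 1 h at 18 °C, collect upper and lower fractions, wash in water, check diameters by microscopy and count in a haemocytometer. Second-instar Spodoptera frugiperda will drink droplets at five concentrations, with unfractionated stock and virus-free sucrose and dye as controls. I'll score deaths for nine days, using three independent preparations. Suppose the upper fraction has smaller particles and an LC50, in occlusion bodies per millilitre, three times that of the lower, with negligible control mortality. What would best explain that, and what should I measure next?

An LC50 counted in occlusion bodies responds to how many infectious virions each counted particle delivers to the midgut, so I start with geometry. A threefold difference in volume needs only a 1.44-fold difference in diameter. If virions are packed at similar density, modestly smaller bodies could explain the whole result without any virion being less infectious.

Could the hour in glycerol have damaged them? To produce this ratio, it would have to destroy about two-thirds of the upper fraction's activity relative to the lower. Yet glycerol is a routine preservative for occlusion bodies, whose crystalline matrix is chiefly vulnerable to alkali. Both fractions are exposed and washed, and the lower meets the more concentrated glycerol. I consider this very unlikely, and the unfractionated stock would reveal a large general loss.

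The haemocytometer also responds to anything resembling an occlusion body, and light debris collects near the top. However, two-thirds of the counted objects would need to be debris to explain the result alone, which should be apparent when I measure diameters in washed material. Immature or sparsely filled bodies are a more plausible contributor, since sedimentation depends on density as well as size. If payload played no part, I would find similar genome numbers per body despite the difference in potency.

My best explanation is that the smaller bodies carry fewer virions, so larvae must swallow more of them. Next I would measure viral genomes per counted body by qPCR, removing external DNA before dissolving the matrix, and re-express both LC50s per genome and per estimated particle volume. Roughly threefold fewer genomes in the upper fraction, with converging LC50s per genome, would support that reading. If a gap remained, I would use electron microscopy to compare maturity, virions per body and nucleocapsids per virion, since genomes packaged together do not act as independent infectious units.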